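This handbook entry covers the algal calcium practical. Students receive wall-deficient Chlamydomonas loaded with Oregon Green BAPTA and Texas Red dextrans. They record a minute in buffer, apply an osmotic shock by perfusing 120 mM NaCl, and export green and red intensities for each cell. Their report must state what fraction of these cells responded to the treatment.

Most people would simply count spiking cells in the supplied strain, and that is correct here.

1. Keep these cells. Wall-deficient strains can stay silent under hypo-osmotic shock, which calls for walled cells and a near-water stimulus. This practical adds salt, to which they can respond readily.
2. Divide green by red to correct for dye amount.
3. Count rises exceeding 3% above baseline for two consecutive frames, because these dyes give small signals. Check the buffer period for false positives.
4. Report responders divided by cells recorded, since each cell counts once.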